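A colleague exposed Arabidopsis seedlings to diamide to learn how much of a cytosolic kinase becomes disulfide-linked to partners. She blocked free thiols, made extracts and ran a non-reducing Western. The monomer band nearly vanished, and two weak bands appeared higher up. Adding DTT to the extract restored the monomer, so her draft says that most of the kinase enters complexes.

That conclusion is premature. Most of the kinase could still be at monomer size, oxidized so that the antibody misses it. DTT would restore the band either way. She should separate first and reduce afterwards: excise an unblotted non-reducing lane, incubate it in 500 mM DTT at 65 °C for 15 minutes, run it across a second gel, and blot. Former monomer lands on the diagonal (D), while kinase released from complexes lands at the same height beneath the larger species (C). With unsaturated signals, C/(C + D) approximates the complexed share.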